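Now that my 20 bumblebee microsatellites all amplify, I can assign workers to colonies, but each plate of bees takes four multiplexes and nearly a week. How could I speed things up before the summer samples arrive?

I'd cut the panel to the best 10 to 12 loci and fit them into two multiplexes, or one if the sizes allow. Most bumblebee queens mate once, so nestmates are related by 0.75, and that many variable loci usually resolve colonies well.

Choose loci with high heterozygosity and clean peaks, then rerun your existing data in COLONY with only those. If you recover essentially the same colonies, you're set, though keep a couple extra if the summer sample will be much larger. Save the remaining loci for ambiguous bees.

Multiplex Manager can help arrange the new sets. Start with a multiplex master mix and 0.2 µM of each primer, leave at least 20 bp between allele ranges sharing a dye, and balance the peaks on 16 to 24 bees you've already typed. If you need all 20 loci, try pooling your current PCRs in pairs before the sequencer, where dyes and sizes are compatible.

If extraction is the slow step, switch to Chelex or HotSHOT on a leg in 96-well plates. If it's scoring, set fixed bins and concentrate on flagged calls. Either way, freeze aliquots of primer mix now, and stagger the plates so that one is being extracted while another runs.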